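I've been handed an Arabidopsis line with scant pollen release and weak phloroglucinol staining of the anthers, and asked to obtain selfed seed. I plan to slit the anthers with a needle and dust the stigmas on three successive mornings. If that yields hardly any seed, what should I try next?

Slitting assumes a wall defect, inferred from one selective label. Such labels go blank when the target takes a form they don't recognise. Fly nerve branches can lack a vesicle marker and still make output synapses, probably because it follows mainly another vesicle type.

My label chiefly reports coniferaldehyde residues, so I may be overestimating lignin loss and cutting anthers that were never stuck. Barely stained anthers can retain lignin autofluorescence and open normally while their pollen aborts. I can't yet call impaired dehiscence likely, and complementation wouldn't change that.

So I'll section stages 11 to 13 and Alexander-stain intact anthers, using three plants per genotype, and put wild-type pollen on mutant pistils to test the female side. If anthers stay closed around purple grains, I'll keep dissecting. If they open on time around collapsed green walls, I'll record pollen abortion.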